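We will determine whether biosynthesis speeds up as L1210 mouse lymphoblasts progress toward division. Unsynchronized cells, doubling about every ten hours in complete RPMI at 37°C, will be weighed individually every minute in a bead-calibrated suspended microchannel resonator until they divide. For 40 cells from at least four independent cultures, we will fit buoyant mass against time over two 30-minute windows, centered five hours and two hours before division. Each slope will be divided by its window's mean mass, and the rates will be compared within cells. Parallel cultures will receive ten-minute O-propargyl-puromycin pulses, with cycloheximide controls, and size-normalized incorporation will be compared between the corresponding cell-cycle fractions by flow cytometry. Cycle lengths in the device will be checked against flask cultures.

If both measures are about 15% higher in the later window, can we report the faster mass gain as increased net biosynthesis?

Buoyant mass measures material in excess of the medium it displaces, so water uptake contributes almost nothing. Swelling is therefore an unlikely explanation for a steeper slope. The later window also ends an hour and 45 minutes before division, which should put it ahead of mitosis and its rapid changes in volume and translation. Dividing each slope by mean mass removes the increase expected simply because the cell has grown, about 23% over three hours at this doubling time.

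The 30-minute windows are short, but a cell should gain about 3.5% of its mass in each, sampled roughly thirty times. That is well within the reach of a resonator, and pairing across 40 cells should resolve a 15% difference in rate. Longer windows would improve precision at the cost of blurring the stages being compared. The later window always follows more time in the device, but deterioration would be expected to slow growth, and the cycle-length comparison checks for substantial stress. Recovery from loading could mimic acceleration, but would not explain a matching increase in parallel cultures that never entered the instrument.

The puromycin analog terminates the chains it labels, so prolonged exposure would disturb translation and allow degradation of the products to erode the signal. Ten minutes limits both effects, and cycloheximide establishes the background. Any flattening of the response would more likely shrink a difference between fractions than create one that matches the mass measurement.

Mass could also rise through accumulation of small solutes or a shift toward denser components. To explain the result that way, however, one would need a separate reason for size-normalized protein synthesis to rise by a similar amount. Protein makes up most of the dry mass, so increased synthesis is much the simpler reading. Reduced degradation could contribute as well, but the word "net" already allows for that.

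Yes, if both measures rise as described, you can report the faster mass gain as increased net biosynthesis per unit mass between five and two hours before division. I would be confident in that interpretation, and the study should go ahead as designed.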